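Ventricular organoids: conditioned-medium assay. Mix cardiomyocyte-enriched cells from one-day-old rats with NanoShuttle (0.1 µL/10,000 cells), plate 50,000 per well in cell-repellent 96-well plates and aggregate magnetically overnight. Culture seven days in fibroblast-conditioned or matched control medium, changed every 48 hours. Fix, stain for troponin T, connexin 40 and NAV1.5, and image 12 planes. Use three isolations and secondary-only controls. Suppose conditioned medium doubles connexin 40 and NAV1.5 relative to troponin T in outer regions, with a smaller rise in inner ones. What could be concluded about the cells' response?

The obvious reading is that soluble fibroblast products raise connexin 40 and NAV1.5 in cardiomyocytes, most strongly near the surface.

Could a starved core have produced this pattern? An aggregate of 50,000 cells is roughly half a millimetre across if spherical, so its centre could well be short of oxygen. To explain the main result, however, that would have to double the ratios in the well-supplied outer cells of one group only. Both groups start with the same cell number and feeding schedule, outer regions are compared with outer regions, and normalising to troponin T largely allows for differences in myocyte content. Poor core health could contribute to the smaller inner rise, as could limited penetration of the active factors, so the gradient needn't mean that inner cells are inherently less responsive.

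The main reading holds. If consistent across the three isolations, conditioned medium raises both proteins relative to troponin T, about twofold in the most exposed cells, which fits a shift towards a conduction-like phenotype.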